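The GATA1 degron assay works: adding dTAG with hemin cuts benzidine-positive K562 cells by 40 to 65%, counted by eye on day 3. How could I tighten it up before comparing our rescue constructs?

I'd replace counting by eye with an objective readout, since scoring probably contributes to that spread and could hide a partial rescue.

1. Photograph coded samples at a fixed time after staining, and score at least 500 cells per well with one threshold in Fiji. Add fresh peroxide each time.
2. Standardize the cultures. Seed log-phase cells at about 100,000 per mL within a narrow passage range, and record viability at harvest.
3. Use one hemin lot, prepared the same way each time, and add dTAG about four hours beforehand so GATA1 is gone at induction. Confirm that by western.
4. Run empty vector, wild-type GATA1 and every construct together, each with DMSO and dTAG. Include uninduced cells to set the background.
5. Match rescue expression by sorting on a linked fluorescent marker, then check protein levels. Overexpression can make a weak mutant look normal.

Use triplicate wells on three or four separate days, treating each day as one replicate. Express rescue within each run, with empty vector plus dTAG as 0% and wild type plus dTAG as 100%.

Pilot those two controls first. If the window is still noisy, try intracellular HbF flow cytometry, which also lets you gate on matched construct expression.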